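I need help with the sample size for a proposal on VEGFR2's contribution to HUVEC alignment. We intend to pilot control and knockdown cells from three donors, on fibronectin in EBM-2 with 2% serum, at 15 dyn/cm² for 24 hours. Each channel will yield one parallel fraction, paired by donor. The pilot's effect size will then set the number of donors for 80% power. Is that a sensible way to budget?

Reviewers often worry about cells being counted as replicates, but your channel summaries, paired by donor, avoid that.

I'd look instead at the assumption that there's a single effect size to estimate. The cost of losing a component can be substantial in one environment and nil in another, and a pilot only estimates it for the environment used. Yours fixes the basal medium as EBM-2, where the expected impairment is about zero. Your calculation could demand an absurd number of donors, or convince you to abandon the aim.

With 2% serum in EBM-2, VEGFR2 knockdown cells align and elongate as well as controls, notwithstanding the receptor's phosphorylation by shear in that medium. In M199 both responses are suppressed, with or without growth supplements. No mechanism is known, and the evidence is too limited for you to borrow an effect size from it.

Rebuild the pilot so that each donor's control and knockdown cells run in both EBM-2 and M199. Hold serum at 2% and shear at 15 dyn/cm², and change to the flow medium four hours beforehand. Include Tie-2 knockdown, which impairs alignment in both, to show that each arm can detect a defect. Test the interaction between medium and knockdown, and estimate the effects separately. Then budget from the M199 effect and its uncertainty if you want to demonstrate VEGFR2 dependence, or from the interaction if you want to show that the media differ.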